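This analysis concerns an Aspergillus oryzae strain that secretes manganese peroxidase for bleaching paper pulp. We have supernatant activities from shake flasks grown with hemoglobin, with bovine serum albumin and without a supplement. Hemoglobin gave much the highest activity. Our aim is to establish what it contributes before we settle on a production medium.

The usual analysis credits heme with hemoglobin's advantage over albumin, but albumin can badly underestimate what protein does. In Aspergillus niger, even without the protease regulator prtT, heme-free soy or milk can match hemoglobin while hemin may do nothing.

We will therefore compare 5 g/L soy protein and 7.5 g/L skim milk with dose-matched hemoglobin on the same days. Similar gains over unsupplemented cultures will mean added heme is unnecessary. Because laboratories report mixed results and our species differs, we will also test fresh hemin, alone and with protein.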